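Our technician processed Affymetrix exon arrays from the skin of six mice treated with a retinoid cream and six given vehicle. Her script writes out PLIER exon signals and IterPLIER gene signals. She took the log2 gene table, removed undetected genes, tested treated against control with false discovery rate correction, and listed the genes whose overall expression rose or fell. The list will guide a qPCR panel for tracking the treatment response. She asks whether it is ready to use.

Rejecting this list because PLIER and IterPLIER both appear in the script would be a mistake, and would cost her a needless reanalysis. That pairing causes trouble when gene change is subtracted from exon change to measure splicing. IterPLIER's changes tend to be the larger, leaving a remainder that resembles skipping in up-regulated genes and inclusion in down-regulated ones. In that situation, one summarizes both levels with RMA and checks that the splicing index does not follow gene fold change.

Here, only the gene table entered the analysis. Every comparison is between an IterPLIER value and the same gene's IterPLIER value in other mice, so there is no mismatch between levels. For detecting differential gene expression, IterPLIER and RMA perform similarly.

She can proceed as planned. Provided the usual array quality checks are satisfactory and treatment is not confounded with processing batch, she should choose well-expressed genes with clear, consistent changes. She should then select reference genes that stay stable under the retinoid and verify the panel by qPCR.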